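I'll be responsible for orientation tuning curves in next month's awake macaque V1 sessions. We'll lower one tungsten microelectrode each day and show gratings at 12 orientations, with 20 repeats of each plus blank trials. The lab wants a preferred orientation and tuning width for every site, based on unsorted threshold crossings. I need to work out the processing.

Unsorted crossings in V1 remind me of the trouble with Utah arrays. There, thresholding unwhitened channels gives many events that coincide within ±0.5 ms on different electrodes, and count correlations are broadly higher than after whitening. If I were correlating array channels, I'd whiten the continuous voltages across channels first.

But we'll have one electrode. It has no second channel to coincide with or whiten against. Its channel covariance is a single number, so whitening would just divide the trace by its standard deviation, and a threshold set in σ would select exactly the same events. Ordinary detection is right for this job.

1. I'll save the voltage with the stimulus timestamps and high-pass it at 300 Hz, filtering forward and backward to avoid shifting the spikes.
2. I'll estimate the background noise at each site and choose a negative threshold several σ out, keeping it fixed across orientations.
3. I'll align each crossing to its trough, count each deflection once, and look over the waveforms so I can discard obvious artifacts.
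4. After dropping trials with broken fixation, I'll count events in a fixed stimulus window, shifted for response latency, and convert the counts to rates. Blank trials will supply the baseline.
5. I'll average the repeats for each orientation, calculate standard errors, and fit a bell-shaped tuning function with a 180° period. Its peak gives the preference, and its half-width at half-height gives the width.
6. I'll resample trials to get intervals on both estimates.

I'll ask for the orientations to be randomly interleaved so that slow drift doesn't masquerade as tuning. Since crossings can pool several nearby neurons, the figures will say multiunit tuning. I'm going ahead with plain thresholding of the one trace.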